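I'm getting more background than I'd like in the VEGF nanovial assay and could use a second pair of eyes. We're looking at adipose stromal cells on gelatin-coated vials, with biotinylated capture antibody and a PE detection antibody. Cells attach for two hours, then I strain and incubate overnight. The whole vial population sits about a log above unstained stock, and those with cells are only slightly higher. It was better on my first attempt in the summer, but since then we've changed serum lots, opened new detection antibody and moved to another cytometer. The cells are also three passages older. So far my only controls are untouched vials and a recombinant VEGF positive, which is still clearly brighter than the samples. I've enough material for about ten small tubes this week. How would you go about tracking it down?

My best bet is the new detection antibody sticking to the vials, since even those without cells are bright. Next come VEGF spreading between vials overnight and the serum lot. Untouched stock can't separate these, and passage number alone wouldn't brighten empties.

Run these on one cytometer at fixed settings, with cells only in 8 to 10:

1. Untouched vials set the baseline.
2. Capture-coated vials in buffer with your usual detection test sticking.
3. Repeat 2 with a quarter of the detection antibody.
4. Repeat 2 without capture antibody.
5. Incubate coated vials overnight in current complete medium, then stain.
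6. Repeat 5 with old serum, or none.
7. Stain recombinant VEGF vials with quarter-strength detection.
8. Run your usual overnight assay.
9. Shorten secretion to six hours.
10. Run overnight in five times the volume, undisturbed.

If 2 is bright, block with 1% BSA, add washes and adopt the lower dose provided 7 stays well separated. A dim 4 implicates binding to the capture antibody, so try another detection lot or pair. If 5 exceeds 6, change serum. If only the cell tubes have bright empties, adopt whichever of 9 or 10 separates best.

Spin the detection antibody at 10,000 g for five minutes beforehand to remove aggregates. If background clears but cells remain dim, thaw an earlier passage.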